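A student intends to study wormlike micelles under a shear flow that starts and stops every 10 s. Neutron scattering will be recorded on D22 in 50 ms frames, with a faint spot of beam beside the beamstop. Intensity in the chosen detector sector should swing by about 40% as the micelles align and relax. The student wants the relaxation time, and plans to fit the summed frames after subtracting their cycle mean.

**When can subtracting the cycle mean be insufficient?**

It can fail for signals of parts in ten thousand. D22's detector can modulate leaked beam by almost one part in a thousand, and this survives the subtraction, so such work also needs an identically cycled blank.

**Does that matter for these micelles?**

It does not, because a 40% swing is hundreds of times larger and will not be appreciably distorted.

**What should the student do?**

The student should subtract the sector's cycle mean from each frame and fit the relaxation, just as planned.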